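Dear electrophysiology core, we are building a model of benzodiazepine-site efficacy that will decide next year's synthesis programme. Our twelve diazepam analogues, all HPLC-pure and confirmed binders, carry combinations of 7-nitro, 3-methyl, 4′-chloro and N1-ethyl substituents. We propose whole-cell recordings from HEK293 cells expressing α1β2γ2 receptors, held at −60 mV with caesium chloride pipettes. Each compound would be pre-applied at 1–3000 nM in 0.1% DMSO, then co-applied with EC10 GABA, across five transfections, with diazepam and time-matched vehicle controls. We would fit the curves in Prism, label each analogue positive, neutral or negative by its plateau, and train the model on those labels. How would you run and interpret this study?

The model needs labels that describe efficacy at the benzodiazepine site, whereas the recordings report a compound's net effect on the whole receptor. The question is where those two could diverge.

Poor γ2 incorporation would leave αβ receptors that make positive modulators look weak, but the diazepam controls should expose this. Time-matched vehicle covers rundown and DMSO effects. EC10 GABA leaves ample room for potentiation, and inhibition should remain measurable in well-expressing cells. The 3-methyl group creates a stereocentre that ordinary HPLC would not resolve, although a weakly binding enantiomer should mainly shift potency and leave the plateau intact.

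The 4′-chloro substituent is harder to dismiss. 4′-Chlorodiazepam has little affinity for the classical site and can inhibit GABA-A receptors through a separate, flumazenil-insensitive mechanism, at roughly micromolar concentrations. Related analogues could retain that action even though they are confirmed binders, because binding at one site does not exclude activity at another. Near the top of the proposed range, such inhibition could flatten a positive curve or make a neutral ligand appear negative. Neither diazepam nor vehicle would reveal this. Because the error would follow a substituent, the model could learn it as a convincing design rule.

Flumazenil can separate these actions because it occupies the classical site with little efficacy of its own. Modulation through that site should shrink or shift to higher concentrations, while inhibition elsewhere should persist.

The study should run with one addition: repeat each analogue's plateau concentrations with excess flumazenil, roughly 10 µM, against a flumazenil-only baseline. Assign labels from the flumazenil-sensitive component, leaving unresolved mixed responses out of training. It is uncertain whether these particular analogues act at a second site, but the structural warning is strong enough to justify checking before committing a year of synthesis.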